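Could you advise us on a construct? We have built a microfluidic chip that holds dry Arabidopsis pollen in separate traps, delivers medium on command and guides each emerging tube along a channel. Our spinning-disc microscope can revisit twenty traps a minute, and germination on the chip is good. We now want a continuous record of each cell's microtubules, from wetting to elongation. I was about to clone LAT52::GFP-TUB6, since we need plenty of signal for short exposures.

Change the reporter before you clone. Tubulin fusions mostly fill Arabidopsis grains with diffuse fluorescence, which neither a strong promoter nor a spinning disc is likely to resolve. Native-promoter fusions and EB1 markers also fail in grains.

1. Build LAT52::mEGFP-MBD in pCAMBIA1300, with the fluorophore ahead of the MAP4 microtubule-binding domain. Confirm the domain's origin, because conventional MAP4 is mammalian although the pollen marker has been described as Arabidopsis-derived.
2. Transform wild type and select moderate expressers with filaments in both grains and tubes. Breed these to homozygosity.
3. Match both stages against anti-β-tubulin staining of wild-type pollen, and discard overbundled lines, however convenient their brightness.
4. Confirm normal germination, elongation and seed set. Check that 1.5 μM oryzalin removes the filaments in about 15 minutes.
5. Start recording before admitting medium. Dry grains normally look diffuse, and faint filaments should appear within about two minutes, so visit fewer traps initially.

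The evidence is limited and labs report mixed outcomes, so verify the labelling in a dish and on your chip.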